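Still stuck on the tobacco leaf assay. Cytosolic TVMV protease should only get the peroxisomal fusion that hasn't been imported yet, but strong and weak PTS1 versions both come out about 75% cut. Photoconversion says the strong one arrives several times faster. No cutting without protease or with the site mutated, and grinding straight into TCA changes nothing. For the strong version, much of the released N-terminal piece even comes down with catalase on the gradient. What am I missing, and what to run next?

My best bet is that TVMV protease enters peroxisomes, perhaps riding on its substrate, and keeps cutting there. That would explain both the equal cleavage and a fragment without a PTS1 travelling with catalase. Alternatively, fragments cut in the cytosol could enter bound to uncut partners, which a strictly monomeric reporter should prevent.

Treat fresh peroxisome fractions with proteinase K, with and without Triton, and blot for TVMV, the fragment and catalase. TVMV protected until you add detergent supports protease import. Protection of the fragment without TVMV favours fragment piggybacking, while an exposed fragment suggests surface sticking.

Score where the N-terminal piece ends up, ideally by confocal imaging, since cutting before import should strand it in the cytosol and cutting afterwards leaves it in peroxisomes. Compare tags at a shared protease level where both pools are measurable.

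If TVMV is inside and you still want a blot assay, check its C terminus for an accidental PTS1, anchor it to the cytosolic face of the ER, titrate its Agrobacterium down and confirm that it stays out. Meanwhile, rank the tags by photoconversion.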